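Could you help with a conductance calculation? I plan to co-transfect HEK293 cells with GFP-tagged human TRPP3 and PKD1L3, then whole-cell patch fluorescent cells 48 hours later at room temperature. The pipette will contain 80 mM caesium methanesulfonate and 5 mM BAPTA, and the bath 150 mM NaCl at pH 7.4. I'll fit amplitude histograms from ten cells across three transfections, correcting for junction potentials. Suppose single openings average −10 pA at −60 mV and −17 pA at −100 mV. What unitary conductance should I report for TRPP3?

The two amplitudes differ by 7 pA over 40 mV, giving a slope of 175 pS. The line extrapolates to zero current near −3 mV, which is plausible for a nonselective cation channel, although it is not a measured reversal potential.

The host cells could contribute their own openings. To distort the result, however, these would have to be frequent and close to 10–17 pA. Most native HEK293 cation channels are considerably smaller, while internal caesium suppresses potassium currents, methanesulfonate reduces inward current from chloride efflux, and BAPTA limits calcium-activated channels. Openings this large fit the known high conductance of TRPP3, so a native source is unlikely. GFP-only cells would provide a simple check.

The other additions also need considering. GFP is more likely to affect trafficking or gating than the size of an opening, and BAPTA mainly alters calcium-dependent activity. PKD1L3 matters more because it can assemble with TRPP3 and contribute to the pore, and green fluorescence does not establish the composition of an individual channel. Nothing in these amplitudes suggests a large departure from TRPP3's usual conductance, but the co-expression should be stated. Assigning the value specifically to homomers or heteromers would require a comparison with TRPP3 alone.

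The value to report is an inward unitary slope conductance of about 175 pS for human TRPP3 co-expressed with PKD1L3, measured between −100 and −60 mV in 150 mM external NaCl at pH 7.4 and room temperature. Its uncertainty should come from the slopes fitted for individual cells.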